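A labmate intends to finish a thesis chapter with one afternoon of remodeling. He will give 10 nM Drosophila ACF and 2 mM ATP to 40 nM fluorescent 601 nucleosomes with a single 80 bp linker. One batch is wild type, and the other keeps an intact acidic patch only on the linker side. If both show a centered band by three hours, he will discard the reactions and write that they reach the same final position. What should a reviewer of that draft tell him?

He should keep the tubes, because that gel would show only that both substrates reach the center. For the asymmetric batch, centering is an intermediate. When ACF is limiting, the later movement toward an end can take overnight to days to become visible, so two substrates with different destinations can look alike at three hours.

The most useful addition is a second time course with ACF raised to 100 nM, keeping nucleosomes at 40 nM and ATP at 2 mM. Scarce enzyme prolongs intermediates, and this tenfold increase brings both phases into an ordinary course.

He should also leave the original reactions at room temperature and sample them the next morning, at about 17 hours. The delay has been described only qualitatively and for a single ACF preparation, so he needs to see how his own behaves.

His wild-type reaction must run just as long, and he needs to add a no-ATP sample from the start. An old reaction could shift bands for reasons unrelated to the mutation. If the no-ATP band wanders, or the wild-type particles lose centering or disintegrate, he must solve that stability problem before reading the late lanes.

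A further sample at about 90 hours is warranted only if the overnight and high-enzyme results conflict, the bands are still changing, or he has too little ACF for the high-enzyme run. He should not assume that even this sample represents a finished reaction. If he wants to state which end the octamer approaches, he can use H2B(S53C) cross-linking, since a native gel cannot distinguish the ends.

The sentence in the chapter should wait for these checks. If both tests remain centered, he can keep it and his afternoon assay. If the asymmetric batch alone moves on, and only with ATP, he should write that it passes through a centered intermediate on its way toward an end.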